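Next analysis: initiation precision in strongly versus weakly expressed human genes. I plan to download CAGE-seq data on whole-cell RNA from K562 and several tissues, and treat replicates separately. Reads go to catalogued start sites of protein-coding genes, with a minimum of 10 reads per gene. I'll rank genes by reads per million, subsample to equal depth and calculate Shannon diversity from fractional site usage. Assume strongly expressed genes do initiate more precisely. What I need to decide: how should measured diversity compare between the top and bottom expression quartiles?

More precise initiation concentrates a gene's reads on one or a few start sites, which lowers Shannon diversity. Subsampling every gene to the same read count removes the extra chance that strongly expressed genes have to reveal rare sites. At 10 reads per gene, the estimates will be noisy and capped at about 3.3 bits, which compresses differences, but each quartile should contain thousands of genes, so a shift in the distribution should still be clear.

Whole-cell CAGE measures surviving capped RNA, so could the loss of unstable transcripts change the comparison? To erase or reverse it, decay would have to remove the minor-site products of weakly expressed genes so much more thoroughly that those genes looked as focused as the strong ones. The most unstable products, such as upstream antisense and enhancer RNAs, largely fall outside catalogued protein-coding start sites anyway. Neighbouring starts within a promoter usually give nearly identical mRNAs with broadly similar lifetimes. Some alternative promoters do give less stable isoforms, but these occur in both quartiles. Decay may alter the size of the gap, but there is no good reason to expect it to change the direction.

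I will compare the quartiles within each replicate at the same per-gene depth. Measured Shannon diversity should be lower in the top expression quartile than in the bottom one, with overlapping distributions and the same direction in K562 and the tissues.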